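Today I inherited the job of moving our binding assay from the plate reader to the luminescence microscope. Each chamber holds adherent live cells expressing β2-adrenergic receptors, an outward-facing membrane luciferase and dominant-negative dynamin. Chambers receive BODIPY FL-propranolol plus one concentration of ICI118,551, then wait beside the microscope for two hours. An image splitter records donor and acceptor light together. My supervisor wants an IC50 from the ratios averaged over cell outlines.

The wait beside the microscope is what I need to change. A camera sees the same energy transfer as a plate reader, so my ratios will depend on how many receptors sit at the surface as well as how many hold tracer. The dynamin mutant does not prevent new ones from appearing. At room temperature, I should expect small doses of ICI118,551 to lift the ratio above tracer alone. That might reflect receptor externalization, though the idea is untested. Averaging more cells would only give me a more precise hump.

I will keep the chambers on ice for the full two hours, in HEPES-buffered saline, since that restores ordinary displacement. I will stagger their start times, then add substrate and image each slide as soon as it leaves the ice. Long exposures allow warming, so I should compare early and late frames.

After subtracting the tracer-free ratio and normalizing to tracer alone, I will inspect the lowest doses and fit only if the decline is monotonic. A longer cold incubation will tell me whether the IC50 has settled.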